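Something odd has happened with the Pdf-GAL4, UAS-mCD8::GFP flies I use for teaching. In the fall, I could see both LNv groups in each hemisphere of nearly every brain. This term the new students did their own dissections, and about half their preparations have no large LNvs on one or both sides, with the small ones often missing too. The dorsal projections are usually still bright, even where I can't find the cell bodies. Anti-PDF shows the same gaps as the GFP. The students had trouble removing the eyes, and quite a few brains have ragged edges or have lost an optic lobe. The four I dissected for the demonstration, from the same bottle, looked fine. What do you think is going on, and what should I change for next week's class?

The students are almost certainly tearing off the cell bodies along with the eyes. The large LNvs sit near the surface at the junction of the optic lobe and central brain, with the small ones close by, so pulling there easily removes both. The dorsal projections lie within the central brain and stay bright after their cell bodies are lost. Matching gaps in GFP and anti-PDF argue against a reporter or staining problem, and your four good brains from the same bottle suggest the stock is fine.

To confirm it, sort the existing hemispheres into intact and damaged, then score the LNvs. The losses should cluster on the damaged sides, although an optic lobe can stay attached and still lose its surface cells. Focus through the whole depth, since brains mounted posterior side up can make these anterior cells hard to see.

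For next week, I'd make these changes:

1. Fix before dissecting, because firmer tissue tolerates beginners better. Give whole flies about two hours in 4% paraformaldehyde in PBS with 0.1% Triton at room temperature, then wash well. Try a few beforehand to check the staining.
2. Have students remove the proboscis, grip the cuticle on either side of the hole, and open the capsule in small pieces. They should peel each eye away while holding cuticle, without pulling against the brain.
3. Let them leave stubborn retina and trachea attached, removing only pigment that covers the area of interest.
4. Check the forceps for bent tips, and transfer brains with a pipette tip prerinsed in PBS with Triton.
5. Allow three or four practice flies each, and mount the best brains anterior side up with spacers.

If you have a fluorescence dissecting scope, let students check the GFP before and after removing each eye, so they can see which movement does the damage. Keep a few of your own stained brains in reserve so everyone has a complete set to score.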